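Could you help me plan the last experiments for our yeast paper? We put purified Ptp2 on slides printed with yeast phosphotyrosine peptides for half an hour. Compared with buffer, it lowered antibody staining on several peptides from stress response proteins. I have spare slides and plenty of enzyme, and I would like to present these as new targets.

First establish that phosphate was removed, because bound Ptp2 could simply be obstructing the antibody.

1. Repeat with equally concentrated inactive Ptp2. Examine shared hits further, as they may include trapped substrates.
2. Look for retained enzyme with an antibody against Ptp2.
3. Before staining, wash treated and buffer slides in 6 M then 3 M urea, 20 minutes each, then water. Restored staining indicates masking.
4. Measure product over time by HPLC, using soluble hits, a random non-hit and a known substrate.

Call them candidates until these checks are complete.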